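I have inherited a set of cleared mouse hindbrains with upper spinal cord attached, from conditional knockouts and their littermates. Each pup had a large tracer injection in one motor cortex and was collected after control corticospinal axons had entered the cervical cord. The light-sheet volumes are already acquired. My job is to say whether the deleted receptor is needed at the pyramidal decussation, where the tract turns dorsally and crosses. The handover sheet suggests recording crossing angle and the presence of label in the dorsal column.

What would I see if half the axons stopped at the decussation and the others carried on? I would get a normal angle and a labeled dorsal column. The visible change would be a thinner outgoing bundle, so my main comparison has to capture that.

First, I will confirm that ages match and that control tracts are well established beyond the crossing. A tract that is still growing in tapers anyway.

Second, I will use a few controls to choose the decussation landmark, the viewing plane, the edge threshold and the end of the measured segment. That segment must exclude regions where fibers branch away. Then a colleague can code the files.

Third, I will measure W1 across the bundle at the turn and W2 at its widest point beyond, both perpendicular to its local course.

Fourth, I will compute W2/W1 for each densely labeled animal, especially remembering those whose spinal label looks reassuring. If fibers reach the turn and none emerge, W2 is zero. Animals whose fibers never reach it get their own tally, and sparse fills cannot be scored.

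Fifth, I will compare knockout and littermate ratios. Angle, uncrossed fibers and loose bundling get separate columns, because a full-width tract on the wrong side could pass this test.

If the ratio is low, I need to see which width moved. Splaying at the crossing would lower it without any loss, just as splaying afterward could mask a loss. I also want to see endings concentrated at the turn. If they are strung along the route, I will ask for older pups to test for delay.

I know of support for this measure only at one turn in the frog brain. This tract may change shape as it crosses, so I will check control variability and will not assume a baseline of 1. I will report relative narrowing without converting it to axon numbers.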